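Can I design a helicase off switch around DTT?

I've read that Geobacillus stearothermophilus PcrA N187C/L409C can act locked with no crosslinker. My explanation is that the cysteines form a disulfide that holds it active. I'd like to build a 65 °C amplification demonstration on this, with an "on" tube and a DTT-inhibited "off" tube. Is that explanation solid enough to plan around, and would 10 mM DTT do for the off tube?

Yes, a spontaneous disulfide is the cause, but your off tube would still amplify at 10 mM. Inhibition requires more than roughly 50 mM DTT.

Treat your stock as at least partly locked. Test it beside a bismaleimide-crosslinked aliquot of the same preparation, at equal, limiting concentrations, in 0, 10, 50 and 100 mM fresh DTT. Crosslinked enzyme largely resists DTT, so it shows that the other reaction components still work. Build your off tube around the dose that most inhibits untreated enzyme while sparing that reference, and keep it present throughout.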